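An immunologist might assume that a probe for a particular T cell receptor finds every cell carrying it. In tumours after vaccination against a self antigen, however, it can find fewer cells than a cytokine test does, probably because impaired cells have too few or too weak receptors to hold the probe.

Neuropathologists meet a related difficulty when they identify synuclein deposits in mice by a phosphate mark. Some deposits lack it, for unknown reasons, and these often occupy dying cells, so death is undercounted. Both methods rely on a signal that is least dependable in troubled cells.

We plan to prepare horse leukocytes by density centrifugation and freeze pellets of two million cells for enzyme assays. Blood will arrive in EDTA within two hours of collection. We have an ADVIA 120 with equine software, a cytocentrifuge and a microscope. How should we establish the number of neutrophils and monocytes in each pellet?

Composition has to be measured after the cells have been manipulated, when any test for a losable constituent may miss those most affected. Here the counterpart of the receptor or phosphate mark is myeloperoxidase. Human neutrophils release it during even gentle isolation, and the ADVIA puts some into its monocyte gate. Suspect the same in horses, which would credit enzyme activity to the wrong cells. Unlike the T cell case, a sound total is available, because the nuclear (baso) channel ignores peroxidase.

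1. Run whole blood first and save its plots.
2. Divide two million by the suspension's baso count to obtain the aliquot volume.
3. Classify 400 cells on a stained cytospin, and multiply each fraction by two million.
4. Test the suspicion by looking for a leftward neutrophil shift in the peroxidase plot, with more automated monocytes than the slide supports.
5. Label the pellets with the cytospin values.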